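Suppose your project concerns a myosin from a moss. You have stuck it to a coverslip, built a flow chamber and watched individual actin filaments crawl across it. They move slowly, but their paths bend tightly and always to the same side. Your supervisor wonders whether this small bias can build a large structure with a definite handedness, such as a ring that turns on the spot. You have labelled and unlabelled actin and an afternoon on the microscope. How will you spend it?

Many of you will pour in actin, reasoning that rings need collisions. But remember that filling the chamber points the filaments along its length. They set off in streams, and to make a ring they have to swing out of that traffic. Dense traffic appears to be harder to leave. So you can lose most of your rings with plenty of room still on the glass, and patience will bring back only some.

What you want is a modest population, just starting to move collectively. Begin near fifteen filaments per square micrometre. Count the glowing ones, divide by the field area, and divide again by the fraction you labelled. Let them bind with no ATP present, wash out whatever is floating, and only then add ATP.

A fast motor would need about ten minutes. Give your slow one sixty to ninety, with little illumination. Fifteen comes largely from a single fast myosin, so let your chamber correct you. Do the streams refuse to break up? Check your wash and use less actin. Does every filament circle alone? Use more.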